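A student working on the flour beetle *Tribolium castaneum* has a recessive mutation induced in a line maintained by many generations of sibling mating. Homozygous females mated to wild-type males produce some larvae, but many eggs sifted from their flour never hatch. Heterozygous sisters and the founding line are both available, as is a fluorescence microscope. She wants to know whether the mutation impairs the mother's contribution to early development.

**1. Which mothers should she compare, and why?**

She needs mutants, heterozygous sisters and founding-line females, all mated to one wild-type stock. An inbred founder may itself be subfertile, so using it alone can conceal a real effect. Sisters carrying a balancer or an outcrossed chromosome may have recessive background defects covered, so using them alone can inflate it. If a second independent allele exists, mutant mothers should carry both to complement unrelated lesions.

She should follow 300 to 400 eggs per group until hatching has finished and calculate 1 − unhatched/total. A substantial gap between the controls means these counts cannot demonstrate a partial maternal effect.

**2. How can she distinguish two causes of equally poor hatching?**

She must find when development fails. She should fix brief collections at two ages during nuclear cleavage, choosing the ages from a wild-type pilot, and stain at least 150 eggs per cross with DAPI. While nuclei double together, the cycle is about 1 + log2(nuclei). Older embryos are ranked by their surface nuclei.

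She then models stage by ordinal logistic regression on maternal genotype and collection age. The three pairwise P values are tested in ascending order against 0.0167, 0.025 and 0.05 until one fails. Next comes the decisive step. She identifies any stage where founder embryos stall more than the sisters' embryos, removes embryos stalled there from all three groups, and refits. Both analyses and each excluded fraction belong in her report.

**3. What may she conclude?**

A maternal effect is supported if exclusion reconciles the controls while the mutant still differs from both. If mutant and founder look alike, background could explain the losses. A mutation acting at the excluded stage can be isolated only by outcrossing or transgenic rescue. This reasoning comes from limited evidence in fruit flies, so her own controls must show whether the beetles have a background defect. Their failure rate is never a constant to subtract.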